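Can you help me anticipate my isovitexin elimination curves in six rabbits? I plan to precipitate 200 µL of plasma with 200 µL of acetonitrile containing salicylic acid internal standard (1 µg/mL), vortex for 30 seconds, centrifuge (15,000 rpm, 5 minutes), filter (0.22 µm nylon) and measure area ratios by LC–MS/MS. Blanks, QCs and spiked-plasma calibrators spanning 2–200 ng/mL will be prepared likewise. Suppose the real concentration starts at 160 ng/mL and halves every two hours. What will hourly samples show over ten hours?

If your curves came out wrong despite passing QCs, I would look for something that differs between the study samples and spiked plasma. Salicylate is a candidate, since rabbits can acquire it from plant feed and it would add to your internal standard. However, your spike equals 1 µg/mL in plasma, so the background would need to differ from the calibrator plasma by roughly 180 ng/mL to lower results by 15%. A steady difference would leave the half-life unchanged, and large swings are unlikely without aspirin or a related treatment. Predose plasma extracted without internal standard would show the background.

Nylon can also bind flavonoids, and saturable loss could steepen the tail. But 50% acetonitrile weakens that binding, and your calibrators pass through the same filters. Constant loss cancels, while serious concentration-dependent loss would show in the low standards and QCs.

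I therefore expect your measurements to follow the real curve, reading about 160 ng/mL initially and then 113, 80, 57, 40, 28, 20, 14, 10, 7.1 and 5 ng/mL at hours one to ten. All are within your calibration range, and a semilog plot should be straight, with a two-hour half-life and an elimination constant near 0.35 per hour.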